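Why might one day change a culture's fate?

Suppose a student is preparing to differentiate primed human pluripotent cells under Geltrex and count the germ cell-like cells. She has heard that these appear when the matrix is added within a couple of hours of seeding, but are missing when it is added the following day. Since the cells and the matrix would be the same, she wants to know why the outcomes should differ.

The outcomes do differ, but the cause is not settled. A 2-hour overlay gives germ cell-like cells by day 3, and a next-day overlay gives chiefly epiblast-like cysts or amniotic tissue, without them, on day 5. Timing is a likely reason, yet the cultures are also scored at different ages, and only the early overlay coincides with ROCK inhibitor.

Germ cell-like cells form because amnion-like cells induce them in adjacent stem cells. Both schedules produce amnion-like cells, however. Possibly the matrix must reach cells while they are still single and ROCK-inhibited, or perhaps the time elapsed since seeding matters in itself.

The student can test the schedule as a whole. She should plate one suspension at 30,000 cells/cm² on 1% Geltrex in mTeSR with 10 µM Y-27632. Half the wells receive 4% Geltrex plus inhibitor at 2 hours, and all receive it daily without inhibitor from 24 hours. She then measures the fraction of cells expressing TFAP2C, NANOG and SOX17 together on days 3 and 5. Late wells that catch up indicate a mere delay. Given a clear early lead on both days, she should use the entire early schedule.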